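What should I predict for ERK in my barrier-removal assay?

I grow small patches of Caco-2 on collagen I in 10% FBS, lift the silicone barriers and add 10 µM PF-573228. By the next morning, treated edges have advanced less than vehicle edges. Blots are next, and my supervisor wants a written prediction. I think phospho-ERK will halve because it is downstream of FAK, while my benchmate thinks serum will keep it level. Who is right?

ERK phosphorylation can climb above its control level when an upstream kinase is inhibited, and neither prediction allows for that. For your cells and conditions, I would write down an increase: roughly one and a half times vehicle after an hour, and approaching twofold after a day. Expect this alongside partly reduced FAK-pY397 and slower edges.

Treat those sizes as provisional. The same compound can lower phospho-ERK in lines such as H1688 while also slowing closure, and FAK inhibition sometimes leaves it unchanged. Your images therefore cannot settle the direction.

To check, prepare drug and vehicle wells for both a 1-hour and a 24-hour harvest. Measure phospho-ERK, total ERK, FAK-pY397 and total FAK throughout. Normalize each phosphorylated band to its total, then divide by the corresponding value for that harvest's vehicle. Use a two-sided test, since testing only for a decrease would miss the likely outcome, and choose replicate numbers from a pilot.

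Let pY397 tell you whether the drug worked. Should ERK go up, try a concentration range and FAK knockdown before invoking feedback, because off-target activity is possible at 10 µM.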